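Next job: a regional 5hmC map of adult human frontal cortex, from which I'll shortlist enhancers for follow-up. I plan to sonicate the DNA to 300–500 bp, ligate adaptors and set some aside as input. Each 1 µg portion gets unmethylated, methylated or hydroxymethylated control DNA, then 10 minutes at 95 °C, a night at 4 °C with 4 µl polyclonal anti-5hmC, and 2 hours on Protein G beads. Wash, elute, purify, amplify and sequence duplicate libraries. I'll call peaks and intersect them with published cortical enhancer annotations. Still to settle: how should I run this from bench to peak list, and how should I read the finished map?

The map depends on the antibody recovering DNA because it carries 5hmC, so could many peaks be non-specific binding? That happens when the target is scarce and background makes up much of the eluate. Adult cortex is among the tissues richest in 5hmC, with very roughly 10–20% of CpGs carrying it, so a large share of 300–500 bp fragments will hold real target. The three control DNAs also measure directly how well the antibody discriminates. Simple repeats can stick regardless, but routine filtering removes most of those. Background is unlikely to drive an enhancer shortlist here.

At the bench, I'll check fragment size, ligate adaptors and save the input, with no PCR before the pull-down because copying loses the mark. After 95 °C, the DNA goes straight onto ice to stay single-stranded, followed by antibody, beads and washes as planned. I'll measure control recovery by qPCR, expecting the hydroxymethylated DNA to exceed the other two by roughly tenfold or more. Then I'll amplify pull-down and input with as few cycles as possible and sequence both, aiming for roughly 30–50 million read pairs each.

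For analysis, I'll trim and align reads, remove duplicates and ambiguous alignments, and exclude blacklisted regions and simple repeats. I'll call broad peaks against input at 5% FDR, keep those found in both libraries, and intersect them with the enhancer annotations, judging overlap against regions matched for length and CpG content.

I expect broad enrichment over expressed gene bodies and many enhancers, with dips at active CpG island promoters. Peak height reflects the relative density of 5hmC over a few hundred bases, averaged across neurons and glia.

I'll run the plan as it stands, read reproducible peaks as real 5hmC-enriched regions, and shortlist the overlapping enhancers by fold enrichment and agreement between duplicates.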